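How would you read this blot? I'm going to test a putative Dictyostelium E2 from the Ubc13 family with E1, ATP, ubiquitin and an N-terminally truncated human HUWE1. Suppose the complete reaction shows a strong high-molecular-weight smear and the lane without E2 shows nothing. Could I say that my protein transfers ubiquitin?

A no-E2 lane removes catalysis, a binding surface and any contaminants together, so it cannot say which mattered. Truncated HUWE1 can smear with a variant unable to carry ubiquitin. The evidence is scant and involves Leishmania proteins, so treat it as a risk for yours.

Look for a reduction-sensitive E2–ubiquitin band without ligase or partner. Then compare equal amounts of wild type and folded, separately purified catalytic Cys-to-Ala mutant, with and without the variant partner, counting monoubiquitination and free chains as products. Claim transfer only if the wild type charges and it alone gives product.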